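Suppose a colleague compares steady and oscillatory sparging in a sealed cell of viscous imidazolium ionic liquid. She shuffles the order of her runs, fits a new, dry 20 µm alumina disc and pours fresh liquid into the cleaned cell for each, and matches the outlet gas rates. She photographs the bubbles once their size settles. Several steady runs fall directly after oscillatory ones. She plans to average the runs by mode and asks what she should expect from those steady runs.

Each diameter in her data comes from gas passing through a particular disc into a particular fill of liquid, so it can reflect what those two have already been through. That matters when a sealed cell of this kind is switched between modes with its contents left in place. Steady flow after oscillation can then give smaller bubbles than it did beforehand, which makes the modes look too similar.

Her procedure, however, replaces both disc and liquid every time. A steady run that follows an oscillatory one on the calendar still uses pores and liquid that have never been pulsed. She should expect it to agree with her other steady runs, within the ordinary scatter from discs, temperature and imaging.

Shuffling is useful here because it guards against slow changes in the room or camera lining up with one mode. Her matched outlet rates and settled readings also make the comparison fair.

The routine is sound. She should keep the random order, treat each run as one replicate, and compare the two averages as planned.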